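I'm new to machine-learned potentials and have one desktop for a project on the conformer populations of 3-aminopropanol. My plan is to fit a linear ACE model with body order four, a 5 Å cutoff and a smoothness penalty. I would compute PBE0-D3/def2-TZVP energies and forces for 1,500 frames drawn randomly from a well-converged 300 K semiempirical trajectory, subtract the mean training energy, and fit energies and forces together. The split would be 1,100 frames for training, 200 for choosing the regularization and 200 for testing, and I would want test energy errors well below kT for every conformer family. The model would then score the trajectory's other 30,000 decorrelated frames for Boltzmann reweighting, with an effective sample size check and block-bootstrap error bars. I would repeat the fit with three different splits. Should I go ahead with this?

Your design suits both the molecule and the hardware. With only 14 atoms, 1,500 hybrid DFT gradients are feasible on a desktop, and each supplies 42 force components alongside its energy. Subtracting the mean energy is harmless because every frame has the same composition. The usual danger of a learned potential wandering into unfamiliar geometries hardly applies, since you will only score frames from the distribution you trained on.

It is worth asking whether a poor model could still produce good test errors. Near-duplicate frames could do that, but yours are decorrelated, and you choose the regularization on a separate set. A low overall error could hide a bias between folded, hydrogen-bonded conformers and extended ones, but you are checking each family. That check should also expose any serious cost of the 5 Å cutoff, which covers the hydrogen bond and omits only some weak, distant interactions. Rare families will have few test frames, so their errors will be less certain, though different splits give you some view of that.

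The larger risk is that the semiempirical and DFT distributions overlap poorly, because small disagreements in bond lengths and angles accumulate in the weights. A handful of frames could then create an apparent conformer preference. I cannot predict how severe this will be, but your effective sample size and bootstrap are the right ways to detect it. Neither would notice a basin that was never visited, although that seems unlikely for so small a molecule with a well-converged trajectory. Agreement among the three fits will show stability of the fitting, while any error in PBE0-D3 itself will be shared by all of them.

Yes, go ahead as written. If the family errors and effective sample size hold up, you can report the results as classical 300 K conformer populations at the PBE0-D3/def2-TZVP level.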